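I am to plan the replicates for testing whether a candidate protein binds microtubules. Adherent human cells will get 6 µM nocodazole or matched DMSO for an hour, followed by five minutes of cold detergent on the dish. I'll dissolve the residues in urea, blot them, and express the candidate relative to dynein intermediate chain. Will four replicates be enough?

Solvent effects are the obvious worry, but both arms get the same DMSO. What bothers me is that I'm treating everything left behind as one structure plus a fixed background. A total can have other contributors that vary on their own. In hydroponics, counting all manganese lost from solution as uptake overstates what plants absorb, possibly because some precipitates.

My residue includes nuclei, and they respond to the drug too. Nocodazole lowers residual tubulin but raises dynein, dynactin, BICD2 and LIS1, apparently by sending them to the nuclear envelope. Dividing by dynein would make an unchanged candidate look depleted, and more replicates would only strengthen that false result.

I'll load equal cell equivalents instead, confirm that tubulin and MAP4 fall, and image the candidate in both arms before and after extraction. Then I'll set the replicate number from the scatter in a pilot analysed without the dynein denominator.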